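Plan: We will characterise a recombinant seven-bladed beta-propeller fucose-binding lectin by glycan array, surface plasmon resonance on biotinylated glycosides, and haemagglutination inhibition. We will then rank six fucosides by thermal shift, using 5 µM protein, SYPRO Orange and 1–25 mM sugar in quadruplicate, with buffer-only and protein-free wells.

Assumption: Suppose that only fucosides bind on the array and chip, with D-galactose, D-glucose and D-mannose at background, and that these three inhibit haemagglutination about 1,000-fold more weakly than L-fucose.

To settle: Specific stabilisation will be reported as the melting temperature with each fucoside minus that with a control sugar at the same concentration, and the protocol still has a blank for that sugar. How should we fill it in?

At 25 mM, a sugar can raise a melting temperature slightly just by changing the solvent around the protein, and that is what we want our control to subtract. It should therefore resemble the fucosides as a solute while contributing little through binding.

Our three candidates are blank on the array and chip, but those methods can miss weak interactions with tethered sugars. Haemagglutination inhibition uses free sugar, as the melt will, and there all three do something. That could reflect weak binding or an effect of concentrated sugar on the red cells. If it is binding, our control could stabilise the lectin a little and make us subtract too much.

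Could the error be larger than that weak inhibition suggests? The thousandfold gap applies only to the sites that grip red cells, while a melt responds to binding anywhere on the folded protein. A separate pocket that accepts only free sugar would be invisible on the array and chip as well. We have no evidence that this lectin has one, but nothing so far excludes a hexose binding there as tightly as fucose binds its own sites. With a dissociation constant of 1 mM, such a pocket would be about 96 percent occupied at 25 mM. Our ranking would survive a common subtraction, but a real ligand could appear to give no specific stabilisation.

We should therefore choose the control by measurement. Before the fucoside experiment, we will run galactose, glucose, mannose, xylose and sucrose from 1 to 25 mM against lectin in buffer alone, with nothing subtracted. Any sugar that stabilises distinctly more than the others is a suspected ligand. The blank gets one whose curve stays near the buffer value over the whole range.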